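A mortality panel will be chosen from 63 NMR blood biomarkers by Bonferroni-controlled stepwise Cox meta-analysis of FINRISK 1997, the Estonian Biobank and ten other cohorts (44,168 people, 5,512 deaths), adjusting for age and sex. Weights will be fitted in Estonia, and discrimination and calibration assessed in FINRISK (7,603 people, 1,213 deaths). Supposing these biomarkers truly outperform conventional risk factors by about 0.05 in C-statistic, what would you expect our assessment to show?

My first thought is that FINRISK is not fully independent, since it helps choose the biomarkers it will later assess. Chance associations there could tip a marker into the panel and flatter its performance. I need to judge whether that could approach 0.05.

FINRISK supplies 1,213 of 5,512 deaths, about 22% of the information. Bonferroni correction over 63 candidates demands a z-score of at least about 3.4 in the pooled data, so noise in FINRISK would rarely admit a useless marker. It could decide a few borderline choices among correlated markers, but those swaps barely change prediction. The weights also come from Estonia, so a marker selected through Finnish luck would tend to receive little weight. Even fitting a dozen or so coefficients directly to 1,213 deaths would give optimism of only roughly 0.005. Here I would expect less, perhaps 0.001 or 0.002, which is far too small to change the conclusion.

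I also wonder how well the Estonian weights will travel. Estimation noise and population differences could cost a little discrimination, working against that small optimism. Differences in baseline mortality and follow-up matter more for absolute risk, so calibration could be offset even when people are ranked well.

I would expect the assessment to show the real advantage, with a C-statistic about 0.04 to 0.05 above the conventional model. With this many deaths, the paired difference should have a 95% interval of roughly ±0.01 to ±0.015, comfortably excluding zero. Observed mortality should rise steadily across predicted risk groups, with a calibration slope near or slightly below one, although the baseline hazard may need recalibrating for Finland. I would disclose the overlap in selection, but I would not expect removing FINRISK from that step to alter the finding.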